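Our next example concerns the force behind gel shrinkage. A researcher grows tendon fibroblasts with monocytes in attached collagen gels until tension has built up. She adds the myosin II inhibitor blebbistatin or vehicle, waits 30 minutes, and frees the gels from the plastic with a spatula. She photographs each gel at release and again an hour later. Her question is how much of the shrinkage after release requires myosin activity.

Before we trust a single dose, we should ask how far it lies from the event we care about. When attached co-cultures take two days to start contracting, different signals can matter on different days. A JAK inhibitor supplied at casting may then miss an effect that appears when it is first supplied at 24 h. In that kind of experiment, you must compare addition times.

Now look at her clock. The drug goes in half an hour before release, and the measurement ends an hour after it. She chooses when shrinkage starts, and she inhibits the motor at that moment. There is no long interval between treatment and the process being tested, so a delayed arm would add nothing to her question.

She should analyze the experiment as it stands. For each gel, subtract the final area from the area at release, divide by the area at release, and multiply by 100. Average replicate gels and compare blebbistatin with vehicle within each donor. The reduction estimates how much of the shrinkage needs ongoing myosin activity.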